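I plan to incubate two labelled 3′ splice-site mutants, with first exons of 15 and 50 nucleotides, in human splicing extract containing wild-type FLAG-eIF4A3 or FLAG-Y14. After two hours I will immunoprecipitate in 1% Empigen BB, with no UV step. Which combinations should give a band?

**Best answer:** Your prediction depends on what survives a destructive step, and a small, sturdy feature often does. Protease-digested brain sections can still be restained with antibodies, possibly because recognisable fragments persist. Here the sturdy feature is the assembled exon junction complex, and anyone expecting detergent to break every indirect link would wrongly predict empty Y14 lanes.

Both baits should recover the 50-nucleotide version. Before exon ligation, MAGOH–Y14 locks eIF4A3 around the RNA, and this assembly resists Empigen without crosslinking. Neither should recover the 15-nucleotide version, which lacks the site 20–24 nucleotides upstream of the junction. Keep Empigen in all washes, and run half of each reaction without it. There, eIF4A3 alone should recover the short version, revealing the mere recruitment that Empigen removes.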